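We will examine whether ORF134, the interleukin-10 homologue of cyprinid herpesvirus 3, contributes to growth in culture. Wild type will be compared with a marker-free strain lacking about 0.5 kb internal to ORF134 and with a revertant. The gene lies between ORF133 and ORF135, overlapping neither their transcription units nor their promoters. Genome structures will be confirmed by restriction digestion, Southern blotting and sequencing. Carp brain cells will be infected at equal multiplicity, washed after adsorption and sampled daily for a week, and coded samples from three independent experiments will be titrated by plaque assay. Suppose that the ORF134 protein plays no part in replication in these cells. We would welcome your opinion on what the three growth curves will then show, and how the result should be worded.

My first question is whether the deletion changes anything besides the ORF134 protein. In a compact herpesvirus genome, removing half a kilobase can disturb neighbouring transcription, and a revertant would not expose this, because restoring the sequence repairs both defects. To alter a growth curve, though, the deletion would have to appreciably change expression of a neighbour that matters for replication. Here it is internal to ORF134, avoids both neighbours' transcription units and promoters, and leaves no marker cassette to drive or interrupt transcription. An unknown regulatory element is conceivable, but I have no reason to expect one.

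I also wonder about incidental mutations acquired during recombination and plaque purification. One could slow the mutant, but the structural checks and sequencing make this unlikely to go unnoticed, and the revertant would generally share any such defect and so reveal it. Neither concern gives me grounds to predict a difference.

That leaves the scope of the claim. An interleukin-10 homologue would be expected to act mainly on immune cells, so a carp brain cell culture says little about its value to the virus in a fish. This limits the wording without weakening the comparison.

I therefore expect three essentially superimposable curves, with the same initial lag, rate of rise and peak titre, and any late decline shared by all three. Small daily differences should fall within the variation between experiments, with no strain consistently lower. I would write: "The ORF134 deletion strain replicated with kinetics and yields comparable to those of the wild-type and revertant viruses. ORF134 is therefore dispensable for replication of cyprinid herpesvirus 3 in carp brain cells and made no detectable contribution to growth under the conditions tested." Its role in virulence or immune modulation in carp remains a separate question.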